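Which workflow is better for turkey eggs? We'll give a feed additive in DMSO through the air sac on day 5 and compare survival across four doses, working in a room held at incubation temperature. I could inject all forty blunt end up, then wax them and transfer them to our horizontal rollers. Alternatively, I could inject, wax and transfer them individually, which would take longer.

Best answer: Chilling would normally count against the slower method, but your warm room removes that objection.

The real difference is how long each subject stays as it was when dosed. Where something floats up against the delivery site, leaving it there can prolong its contact with undiluted liquid.

That is probably why early chicken embryos reportedly die more often after a few minutes upright with DMSO in the air sac. Turkey eggs are built similarly, so I'd suspect the same, without calling it proven. Batching could add deaths, especially among the first eggs injected, and distort your dose response.

Take the second route. Keep the wax molten, alternate the doses, and get each egg sealed and onto its side within seconds, before you touch the next. Leave them horizontal afterwards. First try this on a few vehicle eggs beside uninjected ones, whose survival should be similar if turkeys tolerate the procedure.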